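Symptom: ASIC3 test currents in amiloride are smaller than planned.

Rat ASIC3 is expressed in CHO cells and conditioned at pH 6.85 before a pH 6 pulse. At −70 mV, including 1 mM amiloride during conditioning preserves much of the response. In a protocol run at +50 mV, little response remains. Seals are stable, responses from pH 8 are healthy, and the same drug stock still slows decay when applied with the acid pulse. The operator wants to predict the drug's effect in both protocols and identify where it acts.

The likely cause is that amiloride's shift of steady-state desensitization depends on voltage. Drug in the outer pore may hinder desensitization, so expelling it at positive voltage relieves both block and protection. Treating every gating effect as voltage-independent can overstate the shift about fivefold. Slowed decay offers no reassurance, because it persists regardless.

1. Record control and drug curves at each voltage. Start at pH 8, condition for 20 seconds, and test at pH 6, including amiloride only during conditioning. Try longer conditioning too, as the drug slows equilibration.

2. Use concurrent controls and the same pipette solution and calcium throughout. Low calcium enlarges the shift, and high calcium shrinks it.

3. Expect only about 0.1 pH units of shift at +50 mV. Sample every 0.05–0.1 units around the control midpoint, retaining acidic points in case it is larger.

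4. Fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))]. Leave n free, because amiloride flattens the curve. Compare control-minus-drug midpoints, and predict each protocol from its own curve.

5. At both voltages, separately measure fractional block, the decay time constant and the pH 7 to pH 6 current ratio, which roughly cancels block. Expect block to weaken while the drug's effects on the other two remain. Voltage dependence suggests a site inside the membrane field, and independence suggests one outside it.

6. Examine drug-free gating before interpreting mutants. Extracellular E79A and E423A remove the shift but move the baseline midpoint by half a unit or more, so they may disturb desensitization rather than binding. The pore mutation G445C spares the baseline and removes most of the shift, although it requires coexpression with wild type.

Report agreement as support for a pore contribution, with other sites still possible. Evidence at intermediate voltages is lacking, so measure at any other potential you intend to use.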